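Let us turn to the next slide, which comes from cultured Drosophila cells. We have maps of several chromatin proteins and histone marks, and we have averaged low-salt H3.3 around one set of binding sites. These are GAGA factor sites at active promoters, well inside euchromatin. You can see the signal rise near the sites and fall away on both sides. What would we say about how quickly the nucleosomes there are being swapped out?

Before answering, check the class of site. At H3K27me3 boundaries bound by dCTCF, H3.3 can mislead you, because it peaks where labeling of new histones shows locally slower replacement. But we are looking at GAGA factor sites within euchromatin, and there the two measures rise together. So go ahead with the ordinary reading. Compare the peak with its flanks, report the enrichment, and say that it is consistent with faster average turnover around these sites. You do not need another experiment for that qualitative conclusion.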